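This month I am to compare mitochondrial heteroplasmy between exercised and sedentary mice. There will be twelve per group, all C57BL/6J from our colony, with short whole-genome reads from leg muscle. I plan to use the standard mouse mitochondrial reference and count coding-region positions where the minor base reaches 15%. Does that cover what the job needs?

Reference choice would worry me if the animals spanned deep maternal lineages, as donkeys do, where mapping to the other clade's sequence greatly inflates mixed sites. But these mice share one inbred maternal background, and the standard mouse reference comes from C57BL/6J itself. Both groups already match it, so there is no lineage divergence to distort the comparison. I'll align all 24 to the standard reference, apply our usual read filters, count sites at the planned threshold and compare exercised with sedentary animals.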